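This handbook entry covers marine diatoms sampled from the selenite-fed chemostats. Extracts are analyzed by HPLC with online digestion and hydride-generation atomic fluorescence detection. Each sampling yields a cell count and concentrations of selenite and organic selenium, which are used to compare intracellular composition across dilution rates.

Surface-bound and internal selenite give one peak on any detector, and saline alone can leave the bound portion behind.

1. Pellet the cells, because filters can retain selenite.
2. Wash centrifugally three times in chilled isotonic saline containing 25 mM sodium phosphate, pH 7.5. Phosphate strips additional selenite while mostly preserving organic forms.
3. Snap-freeze the pellets to halt metabolism.
4. Validate on extracts after each wash, with and without phosphate, because rinses miss bound material and evidence for growing diatoms is lacking. Accept the procedure when selenite per cell stabilizes without organic losses.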